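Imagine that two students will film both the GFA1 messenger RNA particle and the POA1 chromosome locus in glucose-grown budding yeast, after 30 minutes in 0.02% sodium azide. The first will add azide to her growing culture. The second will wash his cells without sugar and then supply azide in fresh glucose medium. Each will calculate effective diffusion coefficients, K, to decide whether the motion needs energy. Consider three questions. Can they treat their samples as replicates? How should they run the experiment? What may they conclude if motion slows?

1. The usual approach is to count equal doses as replicates, which overlooks how the dose is delivered. In glucose-grown budding yeast, direct addition slows both reporters about twice as much as azide given after a sugar-free wash. The students could therefore disagree about energy without either making a measurement error.

2. They should adopt one procedure and describe it exactly. Each needs a control handled the same way without azide, at matching cell density and medium pH, about 5.8. They should image every 0.5 seconds for a minute and calculate slowing as 1 − K(treated)/K(control), separately for each reporter.

3. They may conclude that azide, delivered that way, slows the reporter. That does not prove ATP drives the motion, because acidifying or shrinking these cells can slow particles with little ATP loss. The two procedures acidify cells very differently, though this is only a candidate explanation for their gap. The students should report the slowing with its procedure, and measure ATP, internal pH and cell volume before naming a cause.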